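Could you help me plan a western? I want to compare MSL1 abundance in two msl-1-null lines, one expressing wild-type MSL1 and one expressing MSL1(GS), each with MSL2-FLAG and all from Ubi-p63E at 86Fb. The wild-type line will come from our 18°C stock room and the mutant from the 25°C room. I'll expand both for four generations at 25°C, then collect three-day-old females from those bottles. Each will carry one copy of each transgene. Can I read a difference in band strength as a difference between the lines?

Yes, an ordinary side-by-side blot will answer that.

Temperature becomes a concern when the animals being compared are reared at different temperatures. Adult msl-1-null females with your wild-type transgene pair have more MSL1 and MSL2-FLAG at 18°C than at 25°C, so flies taken straight from the two rooms would mix up genotype with rearing conditions. Your four generations at 25°C remove that concern. The females you grind up, their parents and their grandparents will all have developed at the same temperature.

Here is how I would run it.

1. Set up the final bottles on the same day, with the same food and similar numbers of parents, so that crowding is comparable.
2. Collect females of the correct genotype and age them for three days at 25°C. Prepare three independent rearings per line.
3. Homogenize equal numbers of flies in equal volumes of SDS sample buffer, heat the extracts, and spin out the debris.
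4. Load both genotypes on the same gel at full, half and quarter strength, so that you can tell which bands lie in the linear range.
5. Transfer the proteins, then stain and image the membrane for total protein.
6. Probe for MSL1 with an antibody that recognizes a region away from the substitutions, and probe for FLAG to follow its partner.
7. Divide each unsaturated band by the total protein in its lane. Express the mutant relative to wild type within each replicate, and report the mean and spread.

You don't need an 18°C arm or a correction for where the stocks are stored. Expand the lines as planned, and report a reproducible difference as a difference between them at 25°C.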